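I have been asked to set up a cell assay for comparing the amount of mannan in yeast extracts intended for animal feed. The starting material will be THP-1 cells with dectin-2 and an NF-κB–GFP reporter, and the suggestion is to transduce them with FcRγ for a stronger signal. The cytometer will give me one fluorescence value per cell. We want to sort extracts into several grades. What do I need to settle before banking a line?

The added FcRγ stands out, because grading means telling doses apart. In U937 dectin-2 reporters, that addition gives brighter, more sensitive cells, but with a high baseline, more noise and only about half the dose information. I don't know whether THP-1 cells pay the same price, and neither peak signal nor EC50 would tell me, since both ignore overlap between populations.

So I'll keep the untransduced line and measure channel capacity in both. Each gets nine mannan concentrations plus a blank, with about 100,000 cells recorded over the series. After binning fluorescence, I'll compute H(dose) + H(GFP) − H(dose, GFP), using H = −Σp log₂p, and find the dose probabilities that make it largest. Small samples flatter that number, so I'll resample at several sizes N and extrapolate a straight line against 1/N to zero. Scrambled dose labels should give almost no bits.

I'll bank whichever line has the greater corrected capacity, even if it is the dimmer one.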